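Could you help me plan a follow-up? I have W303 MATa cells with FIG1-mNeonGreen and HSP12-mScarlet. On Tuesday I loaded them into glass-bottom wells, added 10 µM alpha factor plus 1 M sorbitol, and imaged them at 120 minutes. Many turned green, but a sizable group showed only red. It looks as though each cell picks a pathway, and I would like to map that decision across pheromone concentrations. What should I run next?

Images like yours can arise when cells die, stop producing green protein, and develop red autofluorescence. Sorbitol plus that much pheromone may kill about a third of them. First, repeat Tuesday's treatment beside one using 0.75 M KCl, which should kill far fewer. Stain with 0.01% methylene blue and see whether the red-only cells are the blue ones. Then run your concentration series in KCl, counting the dead fraction at every dose, since it may vary. Discard dead cells by staining rather than reporter color, and ask whether survivors still pick one pathway.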